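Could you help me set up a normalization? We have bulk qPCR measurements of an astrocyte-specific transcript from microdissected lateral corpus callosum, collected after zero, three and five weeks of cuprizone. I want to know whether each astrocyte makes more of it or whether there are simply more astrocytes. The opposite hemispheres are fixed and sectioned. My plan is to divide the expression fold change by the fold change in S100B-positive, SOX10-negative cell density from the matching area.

Start with the denominator, because your conclusion rests on it. In lateral callosal tissue, a third or so of astrocytes can be S100B-negative, yet their RNA still enters your sample. If their share changes over time, your ratio could suggest regulation per cell where none occurred.

1. Label sections from all three time points for GFAP, S100B, SOX10 and DAPI. Match the dissected position, since good S100B labeling at the midline does not carry over laterally.
2. Tally SOX10-negative cells as GFAP-only (G), S100B-only (S) or double-positive (B).
3. Compare GFAP coverage, (G+B)/(G+S+B), with S100B coverage, (S+B)/(G+S+B). Both are best-case values because double-negative astrocytes are omitted.
4. Use whichever stays high and steady across the series. GFAP is the likelier choice during demyelination, but inspect week zero carefully. If neither qualifies, validate ALDH1L1 in your tissue.
5. For GFAP, score a shell around each three-dimensional nucleus, requiring continuity with the soma or its processes. Compare with blinded hand counts at every time point.

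Then calculate your ratio and describe it as expression relative to marker-positive astrocyte density. Reactivity makes GFAP easier to detect, so confirm the density change with an independent marker before interpreting the ratio per cell.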